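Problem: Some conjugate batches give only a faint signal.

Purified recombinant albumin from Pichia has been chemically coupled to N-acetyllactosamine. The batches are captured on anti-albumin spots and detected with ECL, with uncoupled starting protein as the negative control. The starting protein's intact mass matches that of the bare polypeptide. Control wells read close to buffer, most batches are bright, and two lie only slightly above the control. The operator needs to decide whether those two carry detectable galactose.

Set the cutoff from the uncoupled albumin, using the mean of its replicate wells plus three standard deviations. It is the right control for this assay.

Yeast-made controls need caution when they are glycosylated. Proteins carrying only high-mannose N-glycans can bind ECL, GSL-1 and EEL, and with the first two may read higher than galactosylated protein, masking true positives. That behavior varies among laboratories, so check controls against buffer on each run. Here the intact mass shows that the albumin carries no glycans, and its low reading agrees. No substitute control is needed.

1. Use an antibody probe to confirm similar capture of the control and conjugates, since coupling can obscure an epitope.
2. Run a dilution series, and compare within the range where signal increases with input.
3. Score each faint batch as positive if it exceeds the cutoff, and repeat it if replicates fall on both sides.

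If a batch is captured normally but stays below the cutoff, report that galactose was not detected and review the coupling reaction.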